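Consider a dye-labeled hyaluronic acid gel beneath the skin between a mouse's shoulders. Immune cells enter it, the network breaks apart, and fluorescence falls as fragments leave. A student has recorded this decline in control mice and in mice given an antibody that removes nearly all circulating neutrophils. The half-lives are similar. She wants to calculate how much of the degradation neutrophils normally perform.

Begin with the measurement. Define R(t) = F(t)/F(t₀), where F is fluorescence and t₀ is an early baseline. The half-life is the time when R reaches 0.5, and any initial plateau should be recorded separately.

The gel encounters only local cells. The relevant residual fraction is therefore f = depleted explant count/control explant count. Measure it for each targeted lineage, including intracellular Ly6G staining for neutrophils. Recruitment continues, so sample both early and near the control half-life.

Now let oxidant supply be S = Nq, where N is cell number and q is output per cell. Reading the neutrophil contribution from the change in half-life assumes that the degradation rate is proportional to S. Suppose instead, as an illustration, that it saturates:

k = kmax × S/(K + S).

Here K is the supply giving half the maximum rate. Depletion replaces S with fS. Whenever fS remains well above K, k stays near kmax, even if neutrophils supply all the oxidant. Similar half-lives thus cannot yield the contribution she wants, and she must report it as unresolved.

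An informative experiment has to push S close to zero, which can be done in two ways.

First, reduce q by using gp91phox-deficient mice, with controls matched for sex and background. Dependence on the burst predicts persistent gels.

Second, temporarily collapse N through irradiation and stem cell transplantation. The prediction is a plateau that ends as neutrophils return, so examine explants during it and at its end. Hydrolysis does not depend on S, so oxidized alginate should degrade equally in irradiated and healthy hosts.

Meeting these predictions supports a key role for functional neutrophils. However, sufficiency of a few cells is only a plausible explanation drawn from sparse evidence. Other phagocytes share the oxidase, and irradiation affects many lineages. Assigning S specifically to neutrophils requires deletion restricted to them or rescue with normal ones.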